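Stem-cell models of the blood-brain barrier are meant to measure how readily drugs cross a sealed cell layer. Many human versions seal in two days, but those from mouse embryonic stem cells need about a week, for unknown reasons. Tested on the human schedule, sound mouse cultures look leaky. Any timetable imported from a faster system can make unfinished work look like failure.

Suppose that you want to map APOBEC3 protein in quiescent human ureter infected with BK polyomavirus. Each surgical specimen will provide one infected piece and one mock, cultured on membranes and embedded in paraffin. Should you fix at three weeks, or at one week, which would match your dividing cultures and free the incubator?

The shorter option takes its deadline from quicker cells, so it risks recording delay as inability. Dividing cultures correspond to the human barrier model and ureter to the mouse one, and a blank map would wrongly suggest no induction. Unlike a barrier's electrical resistance, however, staining cannot be followed daily in one sample, so you must choose beforehand.

Choose three weeks. APOBEC3 becomes detectable with late cell damage, and may barely show at day 14 even where large T antigen and VP1 are widespread.

1. Fix both pieces at about day 21, when infected cells are still plentiful.
2. Verify that VP1-positive cells are being extruded from otherwise intact epithelium.
3. Co-label APOBEC3 and VP1 at several levels, looking especially at virus-negative cells bordering extrusion sites.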